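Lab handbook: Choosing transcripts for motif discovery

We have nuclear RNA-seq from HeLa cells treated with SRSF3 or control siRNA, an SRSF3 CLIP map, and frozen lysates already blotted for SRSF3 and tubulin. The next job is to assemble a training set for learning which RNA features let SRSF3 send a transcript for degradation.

Most people would first select every bound transcript that rises. However, SRSF3 knockdown in HeLa also depletes the exosome adaptor NEXT, so that set may simply describe NEXT substrates.

1. Reprobe both lysates for RBM7, ZCCHC8 and MTR4, because SRSF3 and tubulin cannot reveal lost decay machinery.
2. Quantify against diluted control lysate, because partial loss can look complete.
3. If these proteins fall, label candidates "direct or indirect", since binding cannot distinguish the two. Before training, test whether binding-site mutations stabilize representative candidates in undepleted cells.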